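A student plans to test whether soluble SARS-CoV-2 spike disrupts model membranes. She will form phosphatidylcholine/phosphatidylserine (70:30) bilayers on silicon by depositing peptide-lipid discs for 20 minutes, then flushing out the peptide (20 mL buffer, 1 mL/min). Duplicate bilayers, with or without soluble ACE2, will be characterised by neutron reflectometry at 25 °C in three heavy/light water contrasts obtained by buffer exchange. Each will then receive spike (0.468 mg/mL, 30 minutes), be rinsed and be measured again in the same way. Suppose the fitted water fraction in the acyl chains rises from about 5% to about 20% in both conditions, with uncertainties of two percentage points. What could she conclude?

She could conclude that soluble spike disrupts these supported bilayers, removing lipid, and that it does not need ACE2 to do so under these conditions.

The acyl chain region of an intact bilayer holds almost no water, so its fitted water fraction mainly reports how much of the surface lacks lipid. A rise from 5% to 20% means that coverage has fallen from about 95% to about 80%, a loss of roughly one sixth of the original lipid. Combining the two uncertainties gives about three percentage points on a change of fifteen, so the effect is well beyond the fitting error. Measuring in three contrasts constrains the water content well, because the solvent's scattering changes greatly between them while that of the chains stays fixed.

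Could the rinses and buffer exchanges have stripped that lipid themselves? The bilayers would have to shed a substantial part of their area under gentle flow. However, long-chain phospholipids are practically insoluble in water, and supported bilayers normally withstand repeated exchanges of this kind. These ones had also already been through a 20 mL flush and the first series of contrast changes, and they still fitted to 95% coverage. Loosely attached material would have gone then, and steady erosion would have made those first three contrasts hard to fit with one nearly complete bilayer. A further rinse and a similar set of exchanges are therefore very unlikely to explain the loss, and it is reasonable to attribute it to spike.

The same rise occurs with and without soluble ACE2, so the receptor has no detectable effect on the extent of disruption at this precision. Her result is that 30 minutes with 0.468 mg/mL spike lowers the coverage of 70:30 phosphatidylcholine/phosphatidylserine bilayers by about fifteen percentage points at 25 °C, whether or not ACE2 is present.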